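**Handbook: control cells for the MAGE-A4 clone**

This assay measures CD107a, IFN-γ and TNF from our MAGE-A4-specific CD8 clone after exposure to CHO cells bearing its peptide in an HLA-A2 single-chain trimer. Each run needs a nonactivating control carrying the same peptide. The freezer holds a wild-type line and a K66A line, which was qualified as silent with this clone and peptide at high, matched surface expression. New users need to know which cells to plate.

K66A causes trouble when it is borrowed from work on another peptide or TCR, because it may leave residual recognition or lower expression despite the tether. V152E is the better first choice in that case. Here, both silence and expression have been established for the very clone and trimer in use, so proceed with the K66A line.

1. Thaw the wild-type and K66A lines together with untransfected CHO cells. Growing them side by side keeps culture conditions from biasing the comparison.
2. Stain for surface HLA-A2 on the day of the assay, as you would for any transfectant, because expression can drift with passage.
3. Plate equal numbers of each line and add the clone for about three hours. This allows degranulation and cytokine production to be read together.
4. Measure all three markers. Wild-type cells show that the T cells are responsive, and untransfected cells define background.
5. Report K66A as the peptide-matched negative control. Revisit the choice if the TCR or peptide changes, since the qualification applies only to this pairing.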